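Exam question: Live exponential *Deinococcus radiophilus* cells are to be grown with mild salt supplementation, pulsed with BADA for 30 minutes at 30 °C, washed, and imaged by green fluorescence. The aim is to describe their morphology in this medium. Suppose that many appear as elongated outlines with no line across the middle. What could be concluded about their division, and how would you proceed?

Model answer: Any claim of blocked division would rest on not seeing something. Such evidence counts only when the method is known to reveal the thing, and a metabolic label can fail to enter a structure that is present and growing. These outlines might be sister pairs with invisible septa, wrongly classed as undivided cells.

In the related *D. radiodurans*, this pulse labels peripheral wall and leaves growing septa essentially dark. The effect is unexplained, so it can only be suspected here, but no division defect can yet be claimed.

I would repeat the experiment with and without salt, adding 15 µM Nile Red for the last 15 minutes and examining each channel separately. Red partitions within green outlines would demonstrate unlabelled septa. In that case I would score division from the membrane stain, and locate growth by comparing green and red-only wall lengths across one doubling, provided the label stays in place.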